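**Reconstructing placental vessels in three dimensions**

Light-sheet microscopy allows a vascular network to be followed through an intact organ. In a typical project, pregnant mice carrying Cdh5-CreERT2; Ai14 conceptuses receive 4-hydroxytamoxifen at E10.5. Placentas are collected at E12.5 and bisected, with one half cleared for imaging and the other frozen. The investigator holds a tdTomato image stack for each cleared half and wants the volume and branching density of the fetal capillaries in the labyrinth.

The usual workflow thresholds the red channel and fills the enclosed lumens, but here it can merge two circulations. Besides most fetal endothelium and roughly 70% of hematopoietic progenitors, the pulse labels sinusoidal giant cells and syncytiotrophoblast layer I (SynT-I), probably because trophoblast expresses Cdh5. Maternal blood spaces therefore have red walls too. The intervening layer, SynT-II, is unlabeled but may be too thin for the light sheet to resolve.

Build the reconstruction from an independent marker as follows.

1. Section the frozen half and stain for MCT1 (SynT-I), MCT4 (SynT-II), and nuclei. Both transporters are needed, since MCT4 alone makes trophoblast appear free of reporter.
2. Stain adjacent sections for Endomucin or CD34 to locate fetal vessels.
3. Examine the barrier by confocal microscopy. Expect a reporter-negative MCT4 band between two red compartments. Signal on its maternal side should belong to MCT1-positive syncytium or to giant cells with large nuclei.
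4. Immunostain intact tissue for the endothelial marker in a far-red channel, using new specimens if necessary. Clear and image it, checking that the antibody reached the center.
5. Segment vessels from that channel and fill only their lumens. This step matters most, because it keeps maternal spaces out of the model.
6. Divide vessel volume by the labyrinth volume imaged. Skeletonize the same mask and divide its branch points by that labyrinth volume.
7. Report labeling separately from the sections. For each cell type, divide marker-positive cells that express tdTomato by all marker-positive cells, substituting length or area for syncytia.

No standard correction factor can rescue a reconstruction made from tdTomato alone, because neither the completeness of trophoblast labeling nor the size of the overestimate is known. The pattern itself rests on little evidence, so repeat the first three steps whenever the dose, stage, reporter, or Cdh5 driver line changes.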